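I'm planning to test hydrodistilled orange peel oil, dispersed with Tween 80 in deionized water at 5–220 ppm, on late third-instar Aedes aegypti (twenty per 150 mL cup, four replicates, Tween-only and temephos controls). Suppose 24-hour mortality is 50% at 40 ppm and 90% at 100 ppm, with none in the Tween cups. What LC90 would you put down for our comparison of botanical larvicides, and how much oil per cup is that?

The standard cup assay was built around insecticides such as temephos, which largely stay in the water overnight. Orange peel oil is mostly limonene, which is volatile, buoyant and poorly soluble. Tween disperses it, but some will evaporate, so the average exposure will be below the amount added. That would matter if you wanted a toxicity threshold for dissolved limonene. For comparing botanicals by applied dose under the same conditions, that loss is part of the oil's performance, and your observed mortality already includes it.

I also considered acidification, since deionized water is unbuffered. The pH would need to fall to roughly 4 or below to kill these tolerant larvae. Hydrodistillation leaves the fruit's citric acid behind, and a mostly hydrocarbon oil at 100 ppm cannot plausibly do that. Your clean Tween cups also argue against the vehicle or water causing the deaths.

I would put down a 24-hour LC90 of about 100 ppm, labelled as nominal, with the confidence interval from your full probit fit. In 150 mL, that is 15 mg of oil per cup, or roughly 18 μL at 0.84 g/mL. If you prepared ppm by volume, it is 15 μL, so state the basis.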